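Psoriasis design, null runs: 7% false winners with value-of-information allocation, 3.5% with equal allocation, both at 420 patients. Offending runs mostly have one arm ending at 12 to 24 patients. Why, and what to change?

Most likely, the allocation rule is freezing a misleading early estimate, which can raise false winners even with the same total and final rule. Value of information sends patients where they might change the decision, so it can abandon an arm that looks convincingly good or bad. A lucky treatment stays eligible to win, while an unlucky control flatters every treatment. Equal allocation lets those early flukes wash out. The excess is real if you ran several thousand trials per design.

To check that explanation, tabulate which arm is small in the offending runs, its observed response against the truth, and which arm wins. Compare with runs that had no false winner, since small arms may be common there too. A small, low control or a small, high winner supports it. If it is a losing active arm, check whether success means beating the other arms or being probably best, and require superiority over control.

First, lengthen the opening stage of equal allocation. Keep the total at 420 with early stopping off, and add one batch at a time until familywise error meets your target, which may take a third of the trial or more. Then check power. Only then tune any early stopping, taking the largest ratio of stage cost to wrong-decision loss that meets both targets.

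Other options are to fix control at its equal allocation share, require a minimum sample size before declaring success, or give each open arm an allocation floor of about 10% and close arms only through a binding futility rule. Also check the prior, since an overconfident one can make a poorly sampled arm seem not worth learning about. Beta(1,1) is a reasonable comparison for a binary response.

If error stays high, recalibrate the success threshold. Whatever you change, use at least 10,000 null runs at each of several plausible response rates, meet your target in the worst case, and confirm it with fresh seeds. Saving the posterior probabilities and expected gains at every look makes trying cutoffs much quicker.

Finally, compare power with both designs calibrated to the same error rate. If value-of-information allocation no longer gains much, use equal allocation, with any futility closures disqualifying the arm.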